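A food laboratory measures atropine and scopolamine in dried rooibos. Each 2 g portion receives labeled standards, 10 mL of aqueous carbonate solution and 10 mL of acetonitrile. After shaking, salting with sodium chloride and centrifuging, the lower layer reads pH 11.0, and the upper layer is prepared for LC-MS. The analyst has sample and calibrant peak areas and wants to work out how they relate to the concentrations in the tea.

A hasty verdict that water must be removed would misjudge which form of the alkaloids is present. Wetting tea does lower their signal in citrate-buffered QuEChERS, probably because their charged forms remain in the aqueous phase. Whether that applies follows from the acid-base equilibrium.

The ratio of charged to neutral base is 10^(pKa − pH). The two forms make up the total, so the neutral fraction is f = 1/(1 + 10^(pKa − pH)).

Let P be the partition coefficient of the neutral form, and r the ratio of organic to aqueous volume. If we neglect transfer of the charged form, the ratio of extracted to retained alkaloid is Pfr. The fraction collected is therefore E = Pfr/(1 + Pfr).

With pKa values near 9.8 for atropine and 7.6 for scopolamine, f is under 0.01 at citrate pH, which pulls E down. This laboratory's lower layer is at pH 11.0. There, f is about 0.94 for atropine and practically 1 for scopolamine. Charge no longer holds them back appreciably, and the usual wet preparation is appropriate.

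Peak area is proportional to the starting amount multiplied by E and the detector response. A labeled standard shares essentially the same extraction and suppression, so the area ratio tracks the ratio of starting amounts. The work proceeds normally:

1. Add the standards, carbonate solution and acetonitrile to the tea.
2. Shake, salt and centrifuge, then remove the upper layer promptly, since these esters can hydrolyze on standing in alkali.
3. Fit the calibrants' area ratios against their known amount ratios.
4. Read each sample's amount ratio from that line, multiply by the nanograms of label added, and divide by 2 g to obtain µg/kg.
5. Report once the routine blanks and recovery controls pass.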